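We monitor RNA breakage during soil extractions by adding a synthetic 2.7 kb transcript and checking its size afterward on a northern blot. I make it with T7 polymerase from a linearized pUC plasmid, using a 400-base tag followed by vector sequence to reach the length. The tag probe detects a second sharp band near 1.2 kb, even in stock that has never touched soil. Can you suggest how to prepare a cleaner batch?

A sharp extra band can arise when polymerases stop at one place during synthesis. Your vector padding probably includes the pUC origin, an unmarked stop that can release roughly half of T7 transcripts early. Check whether position 1.2 kb of your transcript falls within it. If so, cleaner handling and recutting should not help.

Replace the padding with origin-free DNA behind your tag, and end the template at 2.7 kb, before the origin. Because replacement DNA may also contain stops, confirm one band from a DNase-treated pilot on a denaturing gel.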